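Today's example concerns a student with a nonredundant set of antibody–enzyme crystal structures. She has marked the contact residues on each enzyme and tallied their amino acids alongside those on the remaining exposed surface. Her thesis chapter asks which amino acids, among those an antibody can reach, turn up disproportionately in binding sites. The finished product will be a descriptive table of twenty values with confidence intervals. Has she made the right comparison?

You may remember that leaving out buried residues can be costly. That happens when log-odds are summed over spatial neighbourhoods to make a predictor, and the predictor is judged over every residue. The core then supplies many of the negatives, so surface-versus-core composition earns real credit. Filter that out of the table, and a separate exposure term won't bring it all back.

Now look at what she is asking. Her question concerns only residues that an antibody can reach, and her answer is the table itself. Nothing in her chapter rewards telling the outside of a protein from the inside. If she included the core, lysine could look attractive to antibodies simply because it is seldom buried.

So her comparison is right, and she should carry on. She states her accessibility cutoff, applies it to both groups, adds pseudocounts, and calculates log[p_epitope(a)/p_other_surface(a)] for each amino acid a. She gets her intervals by resampling whole antigen families. A positive value then means that the amino acid is enriched in these epitopes relative to other accessible surface.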